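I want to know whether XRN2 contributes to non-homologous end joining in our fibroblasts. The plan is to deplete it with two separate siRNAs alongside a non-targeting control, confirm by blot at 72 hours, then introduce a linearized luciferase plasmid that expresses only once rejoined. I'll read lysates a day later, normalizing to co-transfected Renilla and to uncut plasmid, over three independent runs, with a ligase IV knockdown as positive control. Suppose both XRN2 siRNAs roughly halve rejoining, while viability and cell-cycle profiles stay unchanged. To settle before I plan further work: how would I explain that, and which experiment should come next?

A halving that survives normalization to Renilla and uncut plasmid is hard to blame on delivery or general expression, provided the uncut plasmid is measured in each knockdown. That matters because XRN2 acts in transcription termination and RNA turnover. Agreement between two siRNAs also makes an off-target effect unlikely.

Saturation and timing deserve an estimate. Roughly hundreds to thousands of plasmid ends might reach a nucleus, against some hundreds of thousands of Ku molecules, so the ends are unlikely to exhaust Ku. Joining takes minutes to hours, whereas the assay allows 24. Slower repair could therefore catch up, but that would understate a defect. Knockdown usually lasts through 96 hours, and the ligase IV control shows the available range.

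The plasmid also lacks normal chromatin. To make the result irrelevant, XRN2 would have to affect something peculiar to transfected DNA, such as its survival while linear. That is possible, but plasmid joining draws on the same core machinery as chromosomal repair, and a ligase IV response would confirm this here. The missing context limits claims about the size of a chromosomal effect without undermining the observation.

The likeliest reading is that XRN2 supports efficient end joining, directly or indirectly. The leading hypothesis is that its loss leaves RNA:DNA hybrids that obstruct Ku loading, or causes genomic damage that diverts repair factors. Altered expression of those factors is the main alternative. The next experiment should be a rescue in an integrated end-joining reporter such as EJ5-GFP, comparing siRNA-resistant wild-type XRN2, nuclease-dead XRN2 and nuclear RNase H1, with blots for Ku, DNA-PKcs, XRCC4 and ligase IV. Rescue by wild-type XRN2 and RNase H1, but not the dead enzyme, would support the hybrid explanation at chromosomal breaks. Rescue by wild-type alone would point toward another RNA-processing role.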